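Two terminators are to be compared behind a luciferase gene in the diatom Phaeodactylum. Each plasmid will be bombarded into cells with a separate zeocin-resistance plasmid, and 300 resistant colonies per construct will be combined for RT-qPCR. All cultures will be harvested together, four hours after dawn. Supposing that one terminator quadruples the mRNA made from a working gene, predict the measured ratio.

Model answer: Daily rhythms in transcription can be set aside because the harvests are simultaneous. However, admission to the sample doesn't require a working copy of the gene under study. Members that supply material but no signal thin out those that supply both, until a comparison may be largely between two backgrounds.

Resistant diatoms with a missing or silent reporter would supply reference RNA alone. If they predominate, the ratio could fall from four towards one, and the better terminator be discarded. Such masking can occur in Chlamydomonas, probably by dilution, but findings are few and inconsistent, so it needs testing in diatoms.

No firm prediction is possible until expressers are counted. Measure luciferase against the parent in about 160 random clones per construct. Where few are positive, extract RNA from the five best of each after retesting, and verify that amplification stands well clear of parental and no-reverse-transcriptase controls. State the ratio for these selected clones and the percentage expressing as separate results.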